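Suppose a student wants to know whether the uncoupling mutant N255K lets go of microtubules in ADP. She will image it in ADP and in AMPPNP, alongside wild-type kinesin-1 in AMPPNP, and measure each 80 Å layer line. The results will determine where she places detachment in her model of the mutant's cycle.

**Would a faint line in ADP demonstrate release?**

No. Poor order also weakens it. N255K gives faint lines in both nucleotides yet looks well coated, on inspection rather than by measurement.

**What should she compare?**

She should compare density outside the wall in equal-sized sums of aligned, intact segments from similarly imaged mutant, wild-type and bare microtubules.

**When can she conclude that it stays bound?**

She should check in each nucleotide that it pellets only with microtubules. If it does, and density approaches wild type, she should model that state as attached.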